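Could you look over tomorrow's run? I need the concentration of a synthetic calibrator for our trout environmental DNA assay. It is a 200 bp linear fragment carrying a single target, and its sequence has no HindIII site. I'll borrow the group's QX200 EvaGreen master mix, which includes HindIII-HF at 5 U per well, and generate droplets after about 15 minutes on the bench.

Your plan is fine. HindIII-HF cuts poorly in that supermix at room temperature, which matters when a count relies on linearizing plasmid or breaking up genomic DNA. Your calibrator consists of short, linear molecules with one target apiece and nothing for HindIII to cut, so you need neither a digestion check nor a different enzyme.

Prepare a few dilutions to land within the counting range, add no-template wells, and correct the measured concentration for dilution. Go ahead tomorrow with the group's mix.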